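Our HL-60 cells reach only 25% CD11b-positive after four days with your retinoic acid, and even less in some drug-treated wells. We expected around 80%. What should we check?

The likeliest cause is degraded retinoic acid or a poorly responsive culture, although 80% at day four is optimistic for some HL-60 stocks. I would check these in order:

1. Replace the ATRA, which is sensitive to light and oxidation. Make a 10 mM stock in DMSO, store single-use aliquots in the dark at -80°C, and use at 1 µM.
2. Thaw early-passage cells and test for mycoplasma, since prolonged culture and overgrowth reduce responsiveness.
3. Seed at 2 × 10^5/mL and stay below 1 × 10^6/mL, renewing medium and ATRA at 48 to 72 hours. Compare serum lots if yours recently changed.
4. Check staining on blood neutrophils, using titrated antibody, Fc block and a viability dye.

To separate these quickly, test old and fresh ATRA on current and recovered early-passage cells, reading on days four and six. Include 1.25% DMSO as an independent inducer. Rescue by fresh ATRA implicates the stock, while failure with both inducers points to the cells or stain. If the response stays low, obtain new HL-60 or try NB4, which responds more strongly.

The lower values with drugs could reflect real inhibition or toxicity. Once the control works, repeat them with matched solvent, drug-only wells and viable cell counts. If a drug could affect prenylation (as L-778,123 does) or vesicle trafficking, check ITGAM (CD11b), ITGB2 and JAML mRNA before calling a block, since the cells may be differentiating without getting CD11b to the surface.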